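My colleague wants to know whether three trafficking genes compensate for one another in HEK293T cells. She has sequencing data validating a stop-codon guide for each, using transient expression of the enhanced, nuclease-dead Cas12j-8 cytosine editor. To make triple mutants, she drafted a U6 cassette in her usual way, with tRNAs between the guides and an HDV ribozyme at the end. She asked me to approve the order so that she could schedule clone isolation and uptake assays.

I would first order a simpler cassette containing U6, three repeat-spacer units and a terminator. Cas12j needs RuvC to process arrays in vitro, yet in HEK293T cells this RuvC-dead editor performs about as well with plain arrays as with single guides. Editing persists without the HDV ribozyme too, so her extras probably add needless length. Because support is limited, she should test the array against single and pooled guide plasmids at equal editor and total guide DNA. If it matches the pool, she can isolate clones. Processing elements become worth trying only if it lags.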